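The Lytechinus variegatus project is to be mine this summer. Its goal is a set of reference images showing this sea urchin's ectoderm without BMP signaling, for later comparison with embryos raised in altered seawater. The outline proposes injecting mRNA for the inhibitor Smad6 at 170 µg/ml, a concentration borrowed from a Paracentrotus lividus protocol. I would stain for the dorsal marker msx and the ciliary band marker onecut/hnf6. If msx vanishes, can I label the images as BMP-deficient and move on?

Losing msx would not be enough. In Paracentrotus lividus, msx disappears when either BMP or the ventral signal Nodal is blocked. In that species, smad6 mRNA below about 180 µg/ml acts on BMP alone and expands the band dorsally. Above about 220 µg/ml, it also suppresses Nodal targets and spreads onecut/hnf6 over all the ectoderm.

Whether Lytechinus behaves similarly is unsettled, so I cannot borrow those limits. If 170 µg/ml affects Nodal here, my reference images would show Nodal loss under a BMP label. I need a dose that removes a BMP target and spares a Nodal target.

First, I will add a probe for chordin, a direct Nodal target in Paracentrotus, and find stages when uninjected Lytechinus embryos express each marker in a clear, local domain. My starting points are shortly after swimming blastula for chordin, mesenchyme blastula onward for msx, and gastrula for onecut/hnf6.

Next, I will inject the proposed dose, keep uninjected siblings, and process both together for in situ hybridization.

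Then I will read chordin before anything else. If it matches the siblings and msx is gone, I can adopt the BMP knockdown prediction. If it is fainter, the dose is not selective, and if it is missing, I should expect ventral onecut/hnf6 too. In either case, my first thing to try is less mRNA. If neither marker changes, I will check the RNA or increase the dose and stain again.

My supervisor asks, "How much can we count on diluting it, and what if no dose works?"

Dilution gives selectivity in Paracentrotus, but I cannot promise a usable window in Lytechinus. If msx returns whenever chordin does, I will try a morpholino designed against this species' BMP receptor Alk3/6 and apply the same stains. I will build the reference set from whichever treatment removes msx and preserves chordin.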